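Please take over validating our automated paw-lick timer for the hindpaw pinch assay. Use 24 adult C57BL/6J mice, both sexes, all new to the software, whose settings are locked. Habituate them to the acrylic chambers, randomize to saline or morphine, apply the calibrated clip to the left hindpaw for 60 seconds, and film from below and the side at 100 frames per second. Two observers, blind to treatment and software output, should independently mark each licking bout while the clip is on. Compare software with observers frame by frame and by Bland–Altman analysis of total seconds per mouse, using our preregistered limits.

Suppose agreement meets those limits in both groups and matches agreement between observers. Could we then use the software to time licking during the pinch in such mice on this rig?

What the software actually sees is a pattern of pixels, presumably a snout moving close to the left hindpaw, so I first wonder what else looks like that. A mouse might sniff the paw, bite or tug the clip, or groom nearby fur. The clip might also hide the tongue. However, the observers have two views at 100 frames per second, ample for licking at roughly ten cycles per second or less, and they score with the clip in place. If the software often confused these actions, the comparison would expose it.

Could agreement look good if the timer detected nothing useful? Morphine may nearly abolish licking, and a program that always reported zero would then match most frames. But it would fail on total seconds in the saline mice, and the limits must be met in both groups. Conversely, morphine can cause circling and altered posture, which might trigger false detections, and the treated group tests exactly that. Missed and invented bouts could cancel within a mouse's total, but would still appear as disagreement frame by frame.

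I also consider whether the software and observers could share a blind spot, since they use the same footage. Some fully hidden licks might escape everyone, but filming from below and the side makes that uncommon, and the job is to replace careful human video scoring. The observers work independently without seeing the output, so it cannot steer them. Locked settings and new mice remove the worry that the program was tuned to these recordings. Whether reduced licking reflects analgesia or competing movement is a separate question from whether licking is timed correctly.

None of these risks survives the design and the supposed result. I would go ahead as planned and, if agreement is as described, use the software to time licking during the pinch in adult C57BL/6J mice of both sexes on this rig. I am confident that the risk of materially misleading timings is low.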